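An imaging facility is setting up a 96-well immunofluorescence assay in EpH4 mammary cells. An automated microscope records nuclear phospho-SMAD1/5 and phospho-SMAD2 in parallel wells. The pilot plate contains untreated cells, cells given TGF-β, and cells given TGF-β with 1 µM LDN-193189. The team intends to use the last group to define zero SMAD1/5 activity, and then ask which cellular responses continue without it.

That zero would count real signaling as background, and responses sustained by it would be labeled independent of SMAD1/5. A better reference follows from how the fluorescence arises.

Each nuclear intensity is the sum of background, basal phosphorylation and induced phosphorylation. Untreated wells measure the first two, which we call U. Stimulated wells read T = U + S, where S is the induced signal. If a drug leaves a fraction f of that signal and the baseline holds steady, its wells read D = U + fS. Therefore:

f = (D − U) / (T − U).

Using LDN-193189 wells as zero assumes that f vanishes. This holds for BMP4, but with TGF-β some signal survives. Here TGFBR1 activates ACVR1, which phosphorylates SMAD1/5. Possibly, inhibited ACVR1 still recruits SMAD1/5 for inefficient phosphorylation by TGFBR1 itself.

Whatever the mechanism, SMAD1/5 phosphorylation yields to TGFBR1 inhibition more readily than SMAD2 phosphorylation does. Slight TGFBR1 inhibition on top of LDN-193189 can thus remove the remainder selectively, which gives the procedure.

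1. Fix cells at the signal's peak, typically around an hour, because later fading imitates a block.
2. Combine 1 µM LDN-193189 with a titration of SB-431542 covering 0.125–0.25 µM.
3. Include untreated wells and TGF-β wells with vehicle, each drug separately, and 10 µM SB-431542, which silences both arms. Verify LDN-193189 using BMP4 with and without it.
4. Compute f for both stains from identically acquired, normalized intensities. There is no established figure for the remainder, and the doses come from a few mammary lines.
5. Adopt the lowest SB-431542 dose giving f near zero for SMAD1/5 and near one for SMAD2 in combination.
6. Confirm that ID1 and ID3 induction collapses while JUNB induction survives, lowering SB-431542 if JUNB falls. Where feasible, verify cellular effects by deleting SMAD1 and SMAD5.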